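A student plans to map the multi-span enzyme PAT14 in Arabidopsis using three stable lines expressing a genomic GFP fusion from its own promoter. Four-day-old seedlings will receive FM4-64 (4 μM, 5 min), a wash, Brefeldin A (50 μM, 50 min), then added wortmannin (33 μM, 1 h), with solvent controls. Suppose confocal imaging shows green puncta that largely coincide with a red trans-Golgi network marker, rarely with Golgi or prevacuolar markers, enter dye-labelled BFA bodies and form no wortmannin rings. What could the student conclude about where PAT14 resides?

The timings can first be set against the trafficking rates. FM4-64 reaches the trans-Golgi network/early endosome (TGN/EE) within roughly 5 to 15 minutes, and BFA bodies form in roots over roughly 30 to 60 minutes. The pulse and 50-minute treatment therefore suffice, and because BFA remains present, the bodies should persist through the next hour.

One concern is that BFA might obscure the wortmannin response. Prevacuolar compartments are largely distinct from the BFA body core, however, and 33 μM for an hour ordinarily swells them into resolvable rings of roughly 1 to 2 μm. Even if pretreatment weakened that response, a mainly prevacuolar protein would still have overlapped the prevacuolar marker. Likewise, Golgi stacks gather around BFA bodies, but the scant Golgi overlap independently argues against residence there.

Another concern is that GFP, at about 27 kDa, might disturb folding or sorting. To change the answer, it would have to redirect most of the protein to one specific wrong compartment. Misfolded multi-span proteins usually remain in the endoplasmic reticulum or are degraded, and native-promoter expression in three lines makes saturation of sorting unlikely. Discrete puncta with consistent marker and drug behaviour fit neither failure. Rescue of a pat14 mutant would further establish that the fusion is functional.

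The student can conclude that PAT14-GFP, and most probably native PAT14, resides predominantly in the TGN/EE of the seedling cells examined, with little in Golgi stacks or prevacuolar compartments at steady state. Minor pools or transient passage elsewhere remain possible.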